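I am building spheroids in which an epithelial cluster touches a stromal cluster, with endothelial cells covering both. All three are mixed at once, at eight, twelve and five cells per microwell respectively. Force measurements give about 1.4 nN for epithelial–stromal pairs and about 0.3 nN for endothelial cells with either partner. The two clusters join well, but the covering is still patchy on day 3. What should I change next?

A plentiful coating cell can block an inner contact when it binds one partner more strongly than the other partner does. Here, epithelial–stromal adhesion is much stronger than either endothelial contact, so that reason for keeping the coating cells scarce does not apply. Go ahead and add more. Try eight, ten and fifteen endothelial cells with the other counts unchanged, and use the smallest number that closes the gaps. Experience with adhesion-based predictions is mixed across labs, so confirm in your usual day 3 stain that the clusters remain joined.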